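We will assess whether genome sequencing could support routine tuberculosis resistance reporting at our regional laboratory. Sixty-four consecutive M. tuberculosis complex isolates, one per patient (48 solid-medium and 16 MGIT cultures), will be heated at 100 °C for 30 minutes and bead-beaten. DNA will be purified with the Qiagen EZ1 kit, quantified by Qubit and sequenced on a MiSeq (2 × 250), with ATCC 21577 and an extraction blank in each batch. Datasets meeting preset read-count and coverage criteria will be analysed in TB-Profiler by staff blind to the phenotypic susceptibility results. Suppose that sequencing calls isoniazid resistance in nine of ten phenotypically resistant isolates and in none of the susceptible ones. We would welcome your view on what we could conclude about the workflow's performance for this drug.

TB-Profiler predicts isoniazid resistance by matching variants, chiefly in katG and the inhA promoter, to a catalogue. Those variants are the same whether an isolate grows in broth or on solid medium. MGIT cultures can yield less mycobacterial DNA and more foreign DNA, but to change a call this would generally have to leave resistance loci poorly covered, and the coverage criteria screen out such datasets. Pooling the two culture types is therefore reasonable.

Assuming all 64 isolates pass and have phenotypic results, sensitivity would be 90% (9/10, exact 95% interval roughly 55 to 100%), specificity 100% (54/54, roughly 93 to 100%) and overall agreement 98%. One miss is unsurprising, since some resistance arises from uncatalogued variants or minority populations.

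You could conclude that the workflow agrees well with phenotypic isoniazid testing in a blinded, consecutive series, with high specificity that supports reporting detected resistance. Sensitivity is encouraging, but ten resistant isolates estimate it too loosely to justify dropping phenotypic testing when no mutation is found.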